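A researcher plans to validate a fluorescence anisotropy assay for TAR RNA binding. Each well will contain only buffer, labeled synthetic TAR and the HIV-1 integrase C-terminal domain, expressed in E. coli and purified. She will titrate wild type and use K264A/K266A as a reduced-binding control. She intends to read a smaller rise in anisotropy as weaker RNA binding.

Question 1. When does this mutant invite a mistaken conclusion about RNA?

It does so when it is used to explain a phenotype in cells or particles, where the host protein INI1 is also present. The substitutions weaken the isolated domain's binding to INI1 about as much as to TAR. Crediting a biological defect to RNA would therefore call for a direct INI1 test beside wild type, W235F and W235E, and for independent evidence if both interactions were lost.

Question 2. Could lost INI1 binding lower the signal in her wells?

It could not. The protein comes from bacteria, the RNA is synthetic, and no INI1 is added. The signal reports association between the domain and TAR, which is exactly what she wants to measure.

Question 3. How should she proceed?

She should titrate both proteins over the same concentrations, keep TAR and salt constant, subtract the anisotropy of free TAR, and compare replicate curves. She should keep K264A/K266A as her control and read its lower signal as reduced RNA binding.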